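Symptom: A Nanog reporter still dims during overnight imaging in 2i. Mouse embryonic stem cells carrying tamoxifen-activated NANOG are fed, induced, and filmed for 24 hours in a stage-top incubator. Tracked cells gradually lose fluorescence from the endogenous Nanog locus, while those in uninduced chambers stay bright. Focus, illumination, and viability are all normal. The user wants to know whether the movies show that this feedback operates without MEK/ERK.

Likely cause: ERK is active for much of the movie. CHIR99021 lets phosphorylated ERK (pERK) return roughly 8 hours after feeding despite 1 µM PD0325901, even in uninduced chambers.

Remedy: Adapt cells for two passages to serum/LIF with PD0325901 alone, which maintains suppression, then film induced and uninduced chambers again. Confirm NANOG activation. If dimming disappears there but persists in 2i, infer ERK dependence.

Check: Findings vary between laboratories, so blot pERK and total ERK from parallel dishes in both media at 1, 4, 8, 12, 16, and 24 hours.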